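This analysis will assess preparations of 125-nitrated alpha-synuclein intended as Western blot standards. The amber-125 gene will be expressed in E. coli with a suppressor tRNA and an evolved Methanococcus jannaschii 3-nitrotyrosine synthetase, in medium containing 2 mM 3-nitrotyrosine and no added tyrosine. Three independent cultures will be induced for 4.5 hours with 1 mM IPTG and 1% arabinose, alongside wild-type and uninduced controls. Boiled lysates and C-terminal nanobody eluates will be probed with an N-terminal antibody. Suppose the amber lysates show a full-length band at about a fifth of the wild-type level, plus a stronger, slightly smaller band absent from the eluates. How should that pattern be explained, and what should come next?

Let's draw the two fates of a ribosome at codon 125. Suppression gives all 140 residues, whereas release factor 1 stops the chain at 124. Both products carry the N-terminal epitope and stay soluble on boiling, but only the longer one can bind the C-terminal nanobody. That predicts our pattern. Proteolysis could give a similar fragment, but it should also affect wild type, and termination commonly outcompetes suppression.

Could the full-length band contain ordinary tyrosine? The cells make their own, so omitting it from the medium doesn't remove it. However, the synthetase was evolved to discriminate against tyrosine and has 2 mM of its intended substrate. Misincorporation would have to rival proper charging to explain much of a band at a fifth of wild type, so it is probably minor. An induced culture without nitrotyrosine would test this, which the uninduced control cannot.

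Now, what are we assuming when we call this a standard? Our antibody and nanobody report amount and length, regardless of the chemistry at 125. E. coli can reduce nitrotyrosine to aminotyrosine, including after incorporation, and over 4.5 hours that fraction could be substantial. It would migrate and purify with the nitrated protein but escape a nitro-specific antibody. That leaves our reading of the bands intact, but the error wouldn't cancel in calibration: a half-nitrated standard would make us overestimate unknowns about twofold.

We should therefore read the smaller band as the 1–124 termination product and the upper band as successful readthrough at a workable yield. Next we take the eluates, which already exclude the fragment, for intact mass and peptide analysis, looking for +45 Da for nitro, +15 Da for amino and no shift for tyrosine relative to wild type. We add an anti-nitrotyrosine blot, assign each batch its measured nitrated fraction, and shorten induction if reduction is appreciable.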